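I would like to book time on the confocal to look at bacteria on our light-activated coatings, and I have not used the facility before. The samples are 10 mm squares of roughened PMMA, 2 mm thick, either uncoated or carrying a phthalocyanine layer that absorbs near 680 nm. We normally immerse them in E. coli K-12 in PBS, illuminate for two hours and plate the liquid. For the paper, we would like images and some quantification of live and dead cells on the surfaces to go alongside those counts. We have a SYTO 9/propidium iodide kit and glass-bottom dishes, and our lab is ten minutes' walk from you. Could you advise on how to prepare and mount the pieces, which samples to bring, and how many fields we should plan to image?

I would stain the pieces here and image them wet, test face down in your glass-bottom dishes, assuming we use an inverted confocal. Book a two-hour pilot first, with coated and uncoated pieces without bacteria, both stained and unstained, to check background. Also bring pieces carrying live cells and cells killed beforehand in 70% isopropanol (keep alcohol off the PMMA).

For the experiment, bring coated and uncoated pieces, each illuminated and kept dark, in duplicate from three independent cultures. Notch the backs, stagger the exposures, and carry them over submerged and wrapped in foil. Dip each gently in 0.85% saline, then stain for 15 minutes in the dark, typically with 1.5 µL of each dye per mL of saline. Mount in saline on roughly 0.1 mm spacers over #1.5 glass, so the cells aren't crushed, and image within 30 minutes.

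A 40× or 63× water objective should reach across that gap. Scan sequentially, using 488 nm for SYTO 9 (collecting 500 to 550 nm) and 561 nm for propidium iodide (590 to 640 nm, to limit phthalocyanine fluorescence). Keep the power low and avoid the 405 and 633/640 nm lasers and white light, which could activate the coating. The roughness will require z-stacks, at about 0.5 µm steps.

Plan on five to ten fields per piece at preset positions, aiming for several hundred cells, with settings held constant. Allow about 20 minutes per piece, or one half-day per culture. The coating may hold far fewer cells than bare roughened PMMA, particularly if it is fluorinated, so check a dark coated piece in the pilot to see whether you need more fields. If cells are sparse, let a denser suspension, around 10^8 CFU/mL, attach for an hour before illumination, and run matching plate counts.

Report cells per area as well as the percentage stained red, since dead cells may detach, and treat each culture as one replicate. Red indicates membrane damage, so it may not match your plating and won't resolve multi-log kills. If the coating takes up too much stain, sonicate cells off and stain or plate them separately.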